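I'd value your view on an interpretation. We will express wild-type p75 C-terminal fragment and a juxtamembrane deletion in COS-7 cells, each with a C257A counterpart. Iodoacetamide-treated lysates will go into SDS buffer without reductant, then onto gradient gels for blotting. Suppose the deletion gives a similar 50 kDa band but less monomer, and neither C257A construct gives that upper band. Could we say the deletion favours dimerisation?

Most reviewers would question the upper band's identity, but your C257A controls would cover that.

I'm more interested in your claim resting on a band getting weaker in an incompletely dissociated sample. Molecules can vanish from a band just by sticking together and running somewhere else.

When reductant is absent, this fragment can lose monomer signal and smear, probably by entering large aggregates. If your deletion merely worsened that loss, its ratio would rise without one extra dimer in the cell. You couldn't yet tell the explanations apart.

Prepare all four constructs with 1% β-mercaptoethanol, well below the conventional 5%. The transmembrane Cys257 bond withstands this, while the smear clears. As the dose isn't widely validated, check wild type at 0%, 1% and 5% in separated lanes, and go lower if 1% removes the dimer. Then match heating and time in buffer throughout. A higher ratio that persists in clean lanes would support a relative increase in dimerisation.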